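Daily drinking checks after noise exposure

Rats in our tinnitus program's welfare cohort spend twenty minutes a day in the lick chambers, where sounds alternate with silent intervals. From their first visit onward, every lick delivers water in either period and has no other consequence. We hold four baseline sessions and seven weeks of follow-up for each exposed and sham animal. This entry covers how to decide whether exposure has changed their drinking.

1. Review the training history. Baselines mislead when rats learn to withhold licks under shock and are then tested without it, because fading suppression raises even control counts. These rats have always drunk freely, so they have no suppression to lose.
2. Continue the usual sessions without shock, since those conditions match baseline.
3. Divide each rat's weekly mean lick count by its baseline mean, which allows for individual drinking habits.
4. Compare these ratios between exposed and sham rats, because growth and familiarity affect both groups.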